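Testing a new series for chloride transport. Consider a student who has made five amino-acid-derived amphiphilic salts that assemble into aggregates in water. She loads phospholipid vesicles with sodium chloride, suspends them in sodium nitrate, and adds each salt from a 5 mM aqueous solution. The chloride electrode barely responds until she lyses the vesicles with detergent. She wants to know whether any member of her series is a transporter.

These traces cannot settle the question, because self-associating salts that do nothing from plain water sometimes transport from DMSO. Make neat DMSO the default: prepare 5 mM stocks, add them undiluted, and work upwards from 10 mol% against equal-volume solvent blanks. Aqueous delivery does not always fail, however. In pH-gradient assays, certain salts retain their potency from 95:5 water/ethanol, and the inconsistency has no established explanation. With evidence this narrow and variable, test the solvents side by side using the same dose and vesicles, and always quote the stock solvent and concentration.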